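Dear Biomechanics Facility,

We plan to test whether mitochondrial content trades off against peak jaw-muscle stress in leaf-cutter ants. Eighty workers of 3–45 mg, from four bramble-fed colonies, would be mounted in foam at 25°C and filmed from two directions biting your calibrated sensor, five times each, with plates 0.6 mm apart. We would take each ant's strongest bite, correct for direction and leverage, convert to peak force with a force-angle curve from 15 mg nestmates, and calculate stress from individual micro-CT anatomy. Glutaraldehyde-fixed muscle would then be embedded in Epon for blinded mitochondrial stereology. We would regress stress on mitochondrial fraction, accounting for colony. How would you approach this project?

The force we want starts in the muscle fibres and passes through the apodeme and mandible before reaching the sensor. Your direction and leverage corrections account for that route, and individual micro-CT supplies the area. Taking the strongest of five bites reduces the risk of weak effort. Including mitochondria within fibre area is appropriate, because their displacement of myofibrils is part of the proposed trade-off. Uniform shrinkage during embedding should largely cancel in a volume fraction.

The less secure step is converting measured force to peak force. A fifteenfold mass range means roughly a 2.5-fold range in length, assuming similar shapes. The same 0.6 mm gap therefore makes small workers open their mandibles wider, placing their fibres at a different relative length. The force-angle curve is meant to restore the force lost this way, and will do so if its shape and optimum hold across sizes. However, it comes only from 15 mg ants, and we may be applying the largest corrections to workers quite unlike them. Any mismatch becomes a size-dependent error in stress.

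Now we carry that number into the regression. Mitochondrial fraction may also vary with size, since differently sized workers do different jobs. We could then obtain a negative slope from correction error, or from size-related differences such as sarcomere length, without any trade-off. Accounting for colony removes neither. The expected signal is also modest: as a rough illustration, giving another five percent of fibre volume to mitochondria would cost only about six percent of stress.

I'm fairly confident size is the main risk, though unsure how large the bias would be. We would proceed with two changes: measure force-angle curves in small and large workers too, using size-specific corrections if they differ, and include log body mass in the regression. A negative relationship persisting among similarly sized ants would then reasonably support a trade-off.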